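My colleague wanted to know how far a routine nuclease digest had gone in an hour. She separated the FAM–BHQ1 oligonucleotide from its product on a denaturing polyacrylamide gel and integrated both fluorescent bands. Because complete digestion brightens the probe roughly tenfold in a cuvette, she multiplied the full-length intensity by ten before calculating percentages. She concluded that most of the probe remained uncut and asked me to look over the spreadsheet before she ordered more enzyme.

The multiplication by ten is the step to redo. It assumes that BHQ1 works as well after denaturing PAGE as it does in a cuvette, yet most of its effect can vanish during the run. Mole for mole, the full-length band can then have over half the product's brightness. In that case, her spreadsheet would report a half-finished digest as roughly 15% complete. A multiplier calculated from FRET distance would share the flaw.

The quencher is thought to become chemically modified, but the evidence is limited, and she should measure the effect for her probe. She needs one lane of untreated probe and one containing the same molar amount digested to completion. After scanning without stain and subtracting background, she should divide the digested band's signal by the untreated band's. This number, f, replaces her ten:

Fraction cleaved = product/(product + f × full-length).

The denominator should come out about the same in all equally loaded lanes, including the no-enzyme control. I would postpone the order until then, because her enzyme may be working well.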